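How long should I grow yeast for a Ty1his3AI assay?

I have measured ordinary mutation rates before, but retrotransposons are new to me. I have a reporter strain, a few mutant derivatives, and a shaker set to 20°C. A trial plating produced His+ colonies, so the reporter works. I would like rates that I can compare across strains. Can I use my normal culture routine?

Best answer: The normal routine grows everything to saturation and assumes that marked cells keep pace with their neighbors, which is unsafe for Ty1. You cannot read His+ frequency as a running total. Going from mid-exponential to early stationary phase can cut the apparent rate by a factor of about six, and not necessarily equally in all strains. An overnight at 30°C erodes the frequency too, with more divisions causing more loss.

Run growth curves first and pick a density at which every strain is clearly exponential, say 10⁷ cells/mL. Seed independent tubes at 5,000 cells/mL from 30°C starters. Catch each strain at your target, which takes about two days at 20°C for wild type and longer for slow growers. That matches them at roughly eleven doublings. Plate right away for His+ and viable counts. If colonies are too few, add volume rather than days.

Call your fluctuation results apparent rates, and give the phase and doublings. The sixfold figure rests on limited evidence, so try two harvest densities with your own strains.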